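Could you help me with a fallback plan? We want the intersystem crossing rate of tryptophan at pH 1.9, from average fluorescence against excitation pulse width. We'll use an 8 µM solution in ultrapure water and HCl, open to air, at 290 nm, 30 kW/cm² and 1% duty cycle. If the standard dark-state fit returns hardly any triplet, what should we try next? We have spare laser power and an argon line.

Before using either, consider that your molecule will be divided between two protonation states, with little to hurry it from one to the other. When illumination shifts such a balance, brightness drifts until a new balance is reached. An upward drift can cancel a simultaneous decay, so a flat curve may contain two substantial signals.

Your two forms are the dim cation and the brighter zwitterion. Excitation probably lowers the carboxyl pKa from about 2.5 to about 1, favouring the brighter one, and in your solution they exchange at nearly the triplet decay rate. You could conclude that acid shuts off intersystem crossing when the triplet is merely hidden. More power would be likely to drive both processes harder.

Unbuffered acidic tryptophan brightens between roughly 0.5 and 10 µs after the light comes on, covering the triplet decay, so try buffer next. Dissolve 0.477 g of HEPES, titrate to pH 1.9 with HCl, and make up to 50 mL with your tryptophan included. That gives 40 mM. It seems an odd choice at this pH, but it evidently accelerates proton exchange about fortyfold and leaves negligible distortion. Then record at several irradiances from 5 to 90 kW/cm², use the argon on one sample to enlarge the triplet, and fit the curves together with the fluorescence lifetime for your pH.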